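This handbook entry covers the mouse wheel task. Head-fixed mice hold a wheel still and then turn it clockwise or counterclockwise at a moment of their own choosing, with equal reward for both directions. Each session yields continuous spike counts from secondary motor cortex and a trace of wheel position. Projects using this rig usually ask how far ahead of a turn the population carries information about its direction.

Base the main analysis on windows chosen without reference to turns.

1. Cut past-only windows at regular times throughout every hold. Turn-aligned epochs omit states that led nowhere, so slow activity can yield rising accuracy without forecasting anything.

2. Label windows with the next direction, and with clockwise, counterclockwise or nothing within several horizons. Keep natural frequencies. Never regroup by time until turning, which restores the bias.

3. Subtract held-out log loss with spikes from that without them, separately for direction and timing. Claim only horizons with reliable gains, since these reflect forecasting.

4. Cluster activity into states and fit a transition matrix at step Δt. Compute τ = −Δt/ln|λ|, where λ is the eigenvalue second largest in magnitude. This relaxation time can set the apparent lead.

5. Compare any aligned curve with simulations of that matrix, releasing turns from direction-associated states through an independent random gate at the observed turn rate. Label permutation cannot reveal a ramp caused by dynamics.

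These steps rest on simple models, so check stability across state counts and sessions.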